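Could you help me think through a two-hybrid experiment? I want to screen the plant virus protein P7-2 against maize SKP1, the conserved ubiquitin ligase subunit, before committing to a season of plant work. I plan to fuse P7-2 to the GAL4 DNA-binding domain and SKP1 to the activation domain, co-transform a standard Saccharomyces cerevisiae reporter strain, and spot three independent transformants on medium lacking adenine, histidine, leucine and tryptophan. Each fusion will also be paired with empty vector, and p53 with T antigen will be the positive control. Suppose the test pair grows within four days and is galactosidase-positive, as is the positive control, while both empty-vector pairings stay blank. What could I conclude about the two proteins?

Let's draw the test pair beside its controls and ask what changes. The empty-vector pairings share the strain, medium and GAL4 domains, so activation by either fusion alone should show up there. Could that comparison fail because one partner simply stabilises a self-activating version of the other? We would need P7-2 to be silent alone, yet accumulate enough with SKP1 to drive three reporters. That is possible but unlikely, and the simplest way for SKP1 to stabilise it would be to bind it anyway.

Now we add something the controls don't cancel. Yeast proteins are present in every spot, but a bridge would only give a signal when both fusions are there. SKP1 is conserved, so the maize protein could plausibly associate with yeast cullin or F-box proteins. To mislead us, though, P7-2 would also have to bind that yeast partner, and the assembly would have to be abundant and stable enough to support growth under stringent adenine and histidine selection. Meanwhile, yeast's own Skp1 would compete for the same partners.

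Against that, we have a much simpler explanation. SKP1 is an adaptor whose normal job is to bind F-box motifs directly, and viral proteins can mimic those motifs. Nothing here points to a bridge. Even if a conserved ligase subunit helped hold the pair together, maize has counterparts, so the association need not be peculiar to yeast.

We could therefore conclude that P7-2 and maize SKP1 interact in the yeast two-hybrid system, most likely by direct binding, and that is a sound reason to proceed with the plant work. The result does not measure affinity or show that P7-2 alters ubiquitination during infection. We would start with co-immunoprecipitation in plant tissue, adding a purified-protein binding assay if we want to claim direct contact formally.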